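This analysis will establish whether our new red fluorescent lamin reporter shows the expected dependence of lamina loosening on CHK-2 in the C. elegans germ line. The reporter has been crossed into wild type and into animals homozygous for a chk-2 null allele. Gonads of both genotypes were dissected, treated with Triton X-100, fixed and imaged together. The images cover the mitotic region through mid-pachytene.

The allele is a null, so no CHK-2 activity remains. Extraction can mislead in partial mutants, where leftover phosphorylation may permit washout and rim-to-interior ratios from unextracted tissue are needed to expose the defect. Complete CHK-2 loss is expected to confer outright resistance, so standard extraction analysis applies.

For each gonad, early meiotic rim intensity will be expressed as a percentage of mitotic rim intensity. Genotypes will be compared with gonads as replicates. The reporter passes if the null retains signal while wild type loses it and recovers resistance by mid-pachytene.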